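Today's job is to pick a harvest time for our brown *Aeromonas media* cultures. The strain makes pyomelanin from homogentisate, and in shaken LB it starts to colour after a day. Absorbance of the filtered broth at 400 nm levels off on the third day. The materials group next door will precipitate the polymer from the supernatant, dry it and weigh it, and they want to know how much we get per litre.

Do I need to catch the first hint of colour? That matters when the analyte is free homogentisate, which can be largely spent long before darkening ends. But our neighbours are weighing the polymer, and that accumulates as the precursor is used up. An early harvest would just understate the yield. I will collect on day three, once the absorbance has levelled off, remove the cells and hand over the supernatant with an uninoculated medium blank. Yield will be the blank-corrected dry mass divided by the supernatant volume.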